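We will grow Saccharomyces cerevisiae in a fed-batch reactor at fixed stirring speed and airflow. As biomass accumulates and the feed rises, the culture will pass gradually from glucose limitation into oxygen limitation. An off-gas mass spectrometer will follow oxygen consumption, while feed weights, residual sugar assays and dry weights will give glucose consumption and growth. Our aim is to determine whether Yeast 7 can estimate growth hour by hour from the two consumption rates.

The primary analysis will use Yeast 7 with its unsupported mitochondrial aspartate transport reaction closed:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Left open, this reaction permits a loop that probably supplies energy without respiration. It inflates growth at high glucose-to-oxygen ratios even when both uptakes are constrained. Our late samples will fall in that regime, so early agreement cannot validate the model. The block will apply throughout, and the genuine aspartate-glutamate exchanger will remain available.

1. We will calculate specific rates in windows short enough to treat metabolism as approximately steady, accounting for changes in volume.

2. In each window, we will fix r_1714 and r_1992 at the measured glucose and oxygen uptakes, with negative signs, and maximize growth.

3. We will repeat this with r_1117 open and plot both sets of residuals, predicted minus measured, against the glucose-to-oxygen ratio. Plotting only against time could make a network fault look like culture aging. We expect the block to lower the high-ratio excess and leave sound predictions nearly unchanged.

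4. If that excess persists, we will take the worst window, hold growth at its predicted optimum and minimize the sum of absolute fluxes. This removes idle cycles, so surviving loops probably support growth. We will flag internal fluxes far above substrate uptake and unusually large exchanges.

5. We will compare each reaction in a flagged loop with its protein's documented function, block unsupported reactions individually, and recompute all windows after each change.

6. ATP maintenance will be adjusted last, if at all. Raising it to fit the late windows would also depress the early ones and leave the faulty route in place.

We will report slope, residuals and correlation, since correlation alone overlooks errors of scale. Any anaerobic windows will be excluded because the correction is untested there.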